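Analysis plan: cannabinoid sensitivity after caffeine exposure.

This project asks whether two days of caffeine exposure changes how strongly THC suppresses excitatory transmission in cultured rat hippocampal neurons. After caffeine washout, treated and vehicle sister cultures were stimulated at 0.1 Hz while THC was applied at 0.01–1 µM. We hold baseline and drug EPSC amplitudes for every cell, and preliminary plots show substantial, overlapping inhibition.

These measurements arise when activated presynaptic CB1 receptors reduce glutamate release. Overlapping curves can conceal impairment if the probe is a high-efficacy agonist such as WIN55,212-2, probably because it has receptors to spare. Such curves need follow-up with 2-AG and a partial agonist. Reports of this masking vary between laboratories, so anyone relying on WIN should check their own cultures that way.

Our probe is THC, a partial agonist that needs most of the available receptors, and it is also the drug we are asking about. The standard comparison therefore applies.

For each cell and concentration, we will compute percent inhibition as 100 × (1 − drug amplitude/baseline amplitude). We will fit logistic curves and report group differences in EC50 and maximum with confidence intervals. Should responses prove too small to fit, we will use two-way ANOVA across shared concentrations, accounting for repeated measurements.

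Matching curves with narrow intervals will be reported as no appreciable change in THC sensitivity at these excitatory synapses.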